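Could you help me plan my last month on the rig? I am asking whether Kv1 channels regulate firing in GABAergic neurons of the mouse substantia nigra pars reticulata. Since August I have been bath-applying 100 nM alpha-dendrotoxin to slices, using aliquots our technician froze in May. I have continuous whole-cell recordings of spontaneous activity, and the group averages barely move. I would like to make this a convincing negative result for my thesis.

A negative result is normally strengthened by enlarging the sample, but that cannot help if every cell receives weakened toxin. Dendrotoxin may lose potency within weeks despite recommended preparation and freezing, and yours was three months old when you began. Settle that first.

1. Tabulate aliquot age for each recording and graph the response against it. Shrinking responses would point to deterioration. With no young aliquots, a level graph offers little reassurance.
2. Deliver the May batch through your usual perfusion system to large deep cerebellar nuclear neurons. Expect threshold to fall about 1.5 to 4 mV and spontaneous rate to climb about 15 to 20 percent. A working batch supports your earlier data, while a failed one leaves its August activity unknown.
3. Unless it passes, repeat with fresh toxin. Date the solution, decide exclusions beforehand, and use it within about four weeks. This is a cautious rule from one laboratory, with no measured decay rate, so keep running positive controls.

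Then set up your nigral recordings to resolve similarly modest changes.

4. Add blockers of fast synaptic transmission, because dendrotoxin also affects transmitter release.
5. Record spontaneous rate at zero current. Before comparing spikes, use steady current to match the control interspike voltage. Otherwise depolarization can inactivate sodium channels and obscure a lowered threshold.
6. Align at least 50 spikes per condition by their peaks, average them, and find the voltage where dV/dt reaches 10 V/s.
7. Give progressively larger one-second steps and take the highest rate sustained in the final 200 ms. It can decrease while spontaneous firing increases.
8. Examine cells individually, since opposing shifts in interspike voltage or spike width vanish in group averages.

Your thesis can claim a minor role in somatic firing if the toxin was shown to work and the confidence intervals exclude effects that matter. If either condition fails, present the data with aliquot ages as inconclusive.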